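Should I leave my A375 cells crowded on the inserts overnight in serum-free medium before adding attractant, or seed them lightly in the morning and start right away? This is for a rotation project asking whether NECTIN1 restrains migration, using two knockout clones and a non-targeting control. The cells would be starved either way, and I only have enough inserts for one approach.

NECTIN1 works between neighbouring cells, and your morning option leaves the cells separated. Under those conditions, A375 controls migrate about as much as knockouts, probably because they lack adherens junctions. Densely settled controls migrate less, which reveals the difference.

Seed 40,000 cells per 6.5 mm insert with 8 µm pores, and wait 12 hours without serum. Omit insulin and IGF1 too, because they suppress junction formation in A375. Confirm control junctions on a spare insert, then transfer the rest over serum for 6 hours. Spend your inserts on the overnight option.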